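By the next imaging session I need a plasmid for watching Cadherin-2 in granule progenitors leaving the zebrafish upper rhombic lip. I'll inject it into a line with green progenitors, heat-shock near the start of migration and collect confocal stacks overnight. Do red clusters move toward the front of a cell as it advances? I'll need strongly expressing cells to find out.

Those strong expressers must still migrate. If I delete the adhesive region and leave the tail, I'll have a dominant negative that keeps them out of chains. So EC2–EC4 comes out and mCherry takes the tail's place, both together because neither is known to be enough. That protein lets bright cells travel and still co-precipitates with tagged full-length Cadherin-2. I'll compare bright red cells with green-only neighbors for departure, chain entry and direction, running the dominant negative as a control. Cluster scoring waits until red and green cells behave alike.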